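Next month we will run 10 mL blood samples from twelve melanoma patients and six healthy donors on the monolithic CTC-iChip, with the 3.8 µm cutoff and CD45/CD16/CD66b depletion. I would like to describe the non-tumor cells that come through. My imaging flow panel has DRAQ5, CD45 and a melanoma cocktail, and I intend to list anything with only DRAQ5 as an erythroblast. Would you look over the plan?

Your erythroblast count would come out far too high. With these samples and chip settings, bare nuclei make up about half the nucleated background, ahead of leukocytes and well ahead of erythroblasts. DRAQ5 labels a nucleus whether or not its cell is intact, so they fall straight into your DRAQ5-only gate.

Add concanavalin A to identify them, along with antibodies to CD16, glycophorin A and CD41. Concentrate the output 50-fold to about 100 µL, stain, and acquire with no further preparation. Select DRAQ5-positive, cocktail-negative events and divide them into four groups, requiring each to lack the other three stains:

- Concanavalin A marks bare nuclei.
- CD45/CD16 marks leukocytes.
- Glycophorin A marks erythroblasts.
- Continuous CD41 with matching brightfield morphology marks megakaryocytes. Dots of CD41 are attached platelets.

Expect these groups to explain over 90% of the background. For patients and donors alike, give bare nuclei their own column, reserve the erythroblast column for glycophorin A-positive events, and list whatever is left as unclassified.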